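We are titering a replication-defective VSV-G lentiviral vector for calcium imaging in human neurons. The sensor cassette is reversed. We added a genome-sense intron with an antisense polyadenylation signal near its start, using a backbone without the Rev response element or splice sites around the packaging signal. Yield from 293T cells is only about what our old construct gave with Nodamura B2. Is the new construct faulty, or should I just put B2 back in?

A quick verdict of faulty cloning could discard a working vector. The intron stops antisense transcription from the plasmid, but is spliced out before packaging. VSV-G lets those particles enter your producers, where they may regenerate double-stranded RNA and limit the rescue.

First check splicing by confirming that transduced cells are as bright as those given the old vector under the same conditions. Then try limiting re-entry with 20 nM bafilomycin A1 for three hours before the next-day medium change. V-ATPase knockdown is an alternative way to limit endosomal acidification. Expect partial improvement, and treat re-entry as a plausible but unproven explanation.

Run at least three treated and untreated pairs. From wells below 20% positive, calculate transducing units per mL as positive fraction × cells seeded ÷ mL applied.

Keep B2 out of the baseline. It can reduce ecotropic γ-retroviral yield once early termination is in place, and you cannot assume it will help your lentiviral vector. Test it separately against an equal mass of empty plasmid.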